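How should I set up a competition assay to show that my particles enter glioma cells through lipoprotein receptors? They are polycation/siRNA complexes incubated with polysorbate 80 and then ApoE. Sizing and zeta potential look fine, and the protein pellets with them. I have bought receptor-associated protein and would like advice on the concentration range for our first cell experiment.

Most people would start by titrating the competitor, but you may have no uptake to block. Polysorbate precoating can eliminate polyplex entry despite normal sizing, normal charge and improved ApoE binding.

Remake the complexes surfactant-free, adding ApoE at 12.5 µg/mL for one hour at room temperature. Using trypan-quenched cytometry, confirm that they outperform both uncoated complexes and free siRNA. Only then titrate the competitor on coated and uncoated samples. A hydrophobic polymer should give you a larger gain to work with than PEI. Evidence is sparse, and receptor involvement remains unproven.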